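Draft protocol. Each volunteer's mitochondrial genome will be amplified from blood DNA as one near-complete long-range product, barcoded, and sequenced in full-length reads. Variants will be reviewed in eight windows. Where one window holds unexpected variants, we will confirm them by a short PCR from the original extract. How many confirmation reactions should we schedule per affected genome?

Comments. Rechecking only the discordant portion of a result is risky when the portions were handled apart, because the others may have been exchanged. In a multi-fragment mitogenome, the odd fragment can be the only authentic one, and its confirmation leaves a wrong majority in place.

That requires separate products to exchange. Your windows are divisions made in software, and each read spans all eight, so no tube swap could give one window a different owner from the rest. The targeted confirmation is sufficient.

1. Schedule one PCR per affected window, from the original extract.
2. Sequence both strands across the unexpected sites.
3. Accept the variants that reproduce.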